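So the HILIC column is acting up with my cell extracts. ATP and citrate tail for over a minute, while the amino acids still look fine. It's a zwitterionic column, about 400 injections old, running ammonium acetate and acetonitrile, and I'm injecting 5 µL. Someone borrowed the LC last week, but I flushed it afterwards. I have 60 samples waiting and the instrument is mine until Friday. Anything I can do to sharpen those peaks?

This looks like metal interaction, since ATP and citrate bind exposed metal while most amino acids barely notice. Ordinary flushing won't fix it.

- Check whether the borrower swapped in steel tubing, and replace it with PEEK. Fit a fresh guard if you use one.
- Make fresh 10 to 20 mM ammonium acetate in plastic bottles, at pH 9 if the column allows, with 5 µM medronic acid in both eluents.
- Equilibrate, then inject standards until stable. If only extracts tail, inject 2 µL in at least 70% acetonitrile.
- If standards still tail, disconnect the column and MS, passivate overnight with 0.5% phosphoric acid in 90% acetonitrile if your LC permits, and rinse thoroughly with water.

If that fails, swap the column, leaving about a day and a half for your samples. Keep them frozen meanwhile.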